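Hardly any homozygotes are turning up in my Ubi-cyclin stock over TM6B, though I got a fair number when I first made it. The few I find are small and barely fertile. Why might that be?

My best bet is that the transgene chromosome has picked up harmful recessive mutations. A balancer shelters these and prevents their removal by recombination, which fits homozygotes getting worse over time.

The other strong candidate is cyclin dosage, especially if the stock is only a few months old. Two copies may always have been marginal, and a change in temperature, food or crowding could have tipped them over. If you now keep the stock at 18°C, try it at 25°C, since some Ubi-driven proteins are more abundant in the cold and your cyclin might be too. Disruption of a gene at the insertion site is less likely, as that should have shown from the start.

First, set up uncrowded vials under the original conditions and count non-Tubby pupae, expecting a third. Recovery points to culture conditions. At the same time, cross to an independent insertion of the construct with similar expression, if you have one. Healthy offspring carrying both implicate your original chromosome, while sickly ones implicate dosage. A deficiency spanning the insertion will test the site itself.

For background mutations, outcross through unbalanced females to w1118 for five or six generations, then rebalance several separate lines. For dosage, work with heterozygotes or switch to an inducible UAS version. A bad site calls for a new insertion.

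Keep the balanced stock going meanwhile, and avoid using the rare homozygotes for experiments, since those survivors are unlikely to be representative.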